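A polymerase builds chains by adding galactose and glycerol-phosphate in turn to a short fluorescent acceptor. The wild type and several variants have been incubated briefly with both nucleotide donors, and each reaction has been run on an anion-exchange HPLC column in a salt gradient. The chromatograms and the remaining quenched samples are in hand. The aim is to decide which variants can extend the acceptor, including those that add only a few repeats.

Begin with what each transfer does to retention. Glycerol-phosphate adds charge and delays a short chain by some time p. Neutral galactose brings it forward by some time g. After n complete repeats, the shift is roughly

shift ≈ n × (p − g).

This is only a local approximation, since both terms vary with the chain. On short chains they can nearly cancel, so a product with five or more repeats may elute almost with the acceptor. Counting later peaks therefore misses slow enzymes and those that spread their transfers over many acceptors. Short extensions need a separation that also sieves by size, which leads to high-percentage polyacrylamide gel electrophoresis.

1. Make short standards by alternating single transfers with mutants that have one working transferase domain, filtering out the enzyme between steps. Confirm that they separate from the acceptor on the gel.
2. React 25–50 nM enzyme with 50–250 µM acceptor and 5 mM of each donor, adjusting from a wild-type time course. Low enzyme limits chains started without acceptor.
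3. Include no-enzyme, no-acceptor, wild-type and single-donor controls.
4. Mix quenched samples with an equal volume of 2 M sucrose and run them on a 25% gel beside unreacted acceptor.
5. Image fluorescence, then stain with Alcian blue and silver. Staining is the established readout, but fluorescence should help with very short chains.
6. Call a variant active if it gives an acceptor-dependent ladder or smear distinct from the acceptor and single-transfer controls.

The same reasoning shows where HPLC remains useful. With one donor, nothing cancels, so a single transfer gives −g or +p. Longer polymers also leave the range of cancellation and elute late.

This behavior is known from one polymer family on one column type. Inject your standards to find which lengths your own column hides.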